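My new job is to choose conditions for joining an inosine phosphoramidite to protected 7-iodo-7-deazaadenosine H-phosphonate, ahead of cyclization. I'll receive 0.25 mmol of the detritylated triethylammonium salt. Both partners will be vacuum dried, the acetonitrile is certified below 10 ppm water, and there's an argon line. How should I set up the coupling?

Moisture is the obvious fear, but dried reagents and that solvent under argon cover it. I'm more interested in inheriting a compound that seems to need one less manipulation than usual. A manipulation can earn its place twice, once by its stated chemistry and again by leaving things able to dissolve. Losing the first reason doesn't cancel the second.

For this salt, the acid and pyridine of detritylation have that second role, probably through forming the H-phosphonic acid. If I omit them, I can expect a suspension and little dimer, with no rescue from ethylthiotetrazole or additional pyridinium trifluoroacetate.

I'll therefore run the detritylation conditions on my trityl-free compound. It gets 3 mL of dichloromethane, 45 µL of water and 3 mL of 6% dichloroacetic acid in dichloromethane, then 0.36 mL of pyridine after 10 minutes. I'll strip the solvent and dry the unwashed residue by three acetonitrile co-evaporations. When I've seen it dissolve at 0.4 M, I'll add 1.3 equivalents of amidite, diluting to 0.1 M, and leave the activator on the shelf.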